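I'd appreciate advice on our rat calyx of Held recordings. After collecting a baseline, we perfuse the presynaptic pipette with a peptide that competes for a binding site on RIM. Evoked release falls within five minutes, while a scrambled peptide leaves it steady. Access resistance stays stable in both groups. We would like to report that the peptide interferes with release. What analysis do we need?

A hasty verdict that reduced partner expression confounds this result would be mistaken. That concern arises when days of knockdown allow other active-zone transcripts and proteins to dwindle. Your effect appears in five minutes, too soon for that process, so proceed without profiling partners.

Divide each terminal's response at a fixed time after perfusion by its baseline. Compare these ratios between active and scrambled peptides, accounting for terminals from the same animal. Report the difference and its confidence interval as acute inhibition of release by the peptide.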